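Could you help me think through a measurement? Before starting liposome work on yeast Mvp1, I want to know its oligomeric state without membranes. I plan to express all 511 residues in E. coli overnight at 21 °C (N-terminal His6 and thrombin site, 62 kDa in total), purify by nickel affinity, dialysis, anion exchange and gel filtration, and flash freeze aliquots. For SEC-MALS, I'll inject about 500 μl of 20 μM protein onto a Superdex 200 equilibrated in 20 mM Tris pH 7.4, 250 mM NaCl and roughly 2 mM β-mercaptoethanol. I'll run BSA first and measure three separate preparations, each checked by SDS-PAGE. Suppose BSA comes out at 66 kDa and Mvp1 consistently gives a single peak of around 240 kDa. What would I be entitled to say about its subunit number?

SEC-MALS obtains molar mass from scattered light and protein concentration, independently of elution position, so an elongated BAR protein won't appear artificially heavy. With a 62 kDa subunit, 240 kDa corresponds to 3.9 copies, well separated from a trimer (186 kDa) or pentamer (310 kDa).

Could the tag or purification have created that assembly? The tag is only about 2 kDa, and your buffer has no added metal to bridge histidines. Reductant and 250 mM salt discourage stray disulfides and nonspecific sticking, which would hardly give one consistent species across three preparations anyway.

You can say that recombinant Mvp1 is a tetramer in solution without membranes, under these buffer and concentration conditions.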